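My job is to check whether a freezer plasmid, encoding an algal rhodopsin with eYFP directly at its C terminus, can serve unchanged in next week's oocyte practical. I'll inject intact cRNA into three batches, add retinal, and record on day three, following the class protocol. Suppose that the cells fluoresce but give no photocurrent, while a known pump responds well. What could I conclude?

I'd have a negative from a tagged protein, and an added domain can stop its host working without stopping its production. Rhodopsins can lose their photocurrent to a C-terminal tag. To say anything about the natural protein, I'd need it untagged, and also with a leader and the Kir2.1 trafficking signal before eYFP.

But that error requires treating the fusion as a proxy, and this fusion is exactly what the students would use. The tag might well be the culprit, and their traces would be just as flat.

I'll run the check as planned, without new constructs. If it comes out that way, I'll write "this plasmid gives no usable current under class conditions" and hand out the known pump.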